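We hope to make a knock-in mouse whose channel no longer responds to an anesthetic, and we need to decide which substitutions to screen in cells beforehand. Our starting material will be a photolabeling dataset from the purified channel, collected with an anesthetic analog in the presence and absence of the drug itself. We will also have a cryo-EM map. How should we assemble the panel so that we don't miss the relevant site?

Photolabels mark where the analog reacts, and adding drug tests only whether it reduces that reaction. A lead can fail this test: in detergent-solubilized HCN1, AziPm labeling beside a probable propofol site persists despite excess propofol. That lone example could reflect probe sticking, but filtering your data on competition might similarly exclude the substitution you need. Put protected sites first and retain the others as unresolved. Add substitutions near those where the map or functional evidence independently supports a pocket, then choose the mouse allele by its drug response in cells.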